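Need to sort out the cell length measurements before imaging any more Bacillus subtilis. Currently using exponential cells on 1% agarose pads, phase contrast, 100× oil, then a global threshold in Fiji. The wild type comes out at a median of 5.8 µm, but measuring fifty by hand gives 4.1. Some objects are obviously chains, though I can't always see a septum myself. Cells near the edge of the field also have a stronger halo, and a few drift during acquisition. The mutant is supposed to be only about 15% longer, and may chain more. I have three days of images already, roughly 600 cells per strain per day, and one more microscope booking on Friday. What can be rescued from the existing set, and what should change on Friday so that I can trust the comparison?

The existing images can give me a provisional comparison, but extra chaining could mimic a 15% increase, so Friday needs a membrane stain.

- I'll reanalyse central, sharp, undrifted cells with MicrobeJ or Omnipose, checking against blinded hand measurements. I'll score chains separately, though hidden septa will still inflate lengths.
- On Friday, I'll add FM 4-64 at about 1 to 2 µg/ml and measure between poles or septa. Nile red is the fallback.
- I'll align the phase ring, use the central field, let pads settle for ten minutes and keep exposures short.
- I'll image three independent cultures per strain at matched OD, about 200 cells each, and compare culture medians.

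Paired phase and fluorescence images will reveal each strain's phase-only bias. If it differs, I'll rely on Friday's data alone.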